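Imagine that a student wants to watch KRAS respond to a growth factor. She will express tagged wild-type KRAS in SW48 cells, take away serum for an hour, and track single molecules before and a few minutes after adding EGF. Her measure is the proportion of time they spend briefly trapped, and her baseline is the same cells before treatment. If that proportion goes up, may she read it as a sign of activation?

A hasty verdict of "no, inactive KRAS gets trapped too" would throw out a sound experiment. Think about where that objection belongs. It concerns dominant-negative S17N, which in these cells, after EGF, is trapped more than wild-type or oncogenic KRAS. Make that your baseline and you can miss a real response. Laboratories have not all found the same thing, so if she were using that mutant, I would have her test it beside wild-type and an active mutant, before and after stimulation.

Now look at what is in her dish. She has wild-type protein, compared with itself. Starved and unstimulated, it has low activity and low trapping. Give it EGF, and both its GTP loading and its trapping rise. No dominant negative enters the comparison.

So she goes ahead. She images about 20 cells before and 3.5 minutes after 10 nM EGF, keeps her analysis settings fixed, and divides trapped time by tracked time. If that fraction clearly rises, she reports it as a sign of KRAS activation.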